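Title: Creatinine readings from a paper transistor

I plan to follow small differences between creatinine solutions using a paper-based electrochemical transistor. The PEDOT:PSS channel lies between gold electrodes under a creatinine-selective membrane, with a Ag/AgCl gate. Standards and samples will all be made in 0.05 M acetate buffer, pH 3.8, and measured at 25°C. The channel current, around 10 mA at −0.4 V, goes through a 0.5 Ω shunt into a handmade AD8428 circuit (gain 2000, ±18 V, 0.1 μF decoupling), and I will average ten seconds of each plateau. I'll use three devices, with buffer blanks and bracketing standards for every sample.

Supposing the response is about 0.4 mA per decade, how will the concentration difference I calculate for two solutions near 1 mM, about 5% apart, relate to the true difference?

At pH 3.8, roughly 90% of creatinine is protonated, and the common buffer keeps that fraction the same in standards and samples. The membrane responds to this cation with a potential that varies with the logarithm of concentration, and the transistor converts that potential into a change in channel current.

A 5% difference is 0.021 decade, so you can expect a step of about 8.5 μA. That gives 4.2 μV across the shunt and 8.5 mV after amplification. The 10 mA baseline becomes 10 V, comfortably within the output range on ±18 V supplies.

Could a handmade amplifier bury that step in noise? It would have to contribute microvolts at its input after averaging. The AD8428's low-frequency noise is roughly tens of nanovolts peak to peak, about a hundred times smaller than your step, and the shunt's thermal noise is smaller still. Such a low source resistance also limits pickup, while ten seconds of averaging strongly suppresses mains hum. Even a board ten times noisier than the chip would resolve the step. Fixed offset and gain errors cancel in calibration, and your bracketing standards correct for slow drift.

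Your calculated difference should therefore match the true one, about 5% or 0.05 mM, within ordinary measurement scatter. Convert each device's current difference using its own slope, with the concentration ratio equal to 10^(ΔI/slope), and report the mean and spread of the three results.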